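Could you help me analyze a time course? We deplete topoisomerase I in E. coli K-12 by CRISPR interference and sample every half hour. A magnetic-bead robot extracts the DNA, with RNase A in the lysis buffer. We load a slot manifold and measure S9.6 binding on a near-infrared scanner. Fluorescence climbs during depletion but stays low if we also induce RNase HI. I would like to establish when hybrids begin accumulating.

Your curve could also track double-stranded RNA, which survives RNase A, binds S9.6, and can itself diminish with RNase HI induction. Establish the signal's identity before timing its rise.

Take two 300 ng aliquots at every time point from both cultures. Digest one with about 2 units of RNase III, and the other with that plus RNase H, for three hours at 37°C. Repurify and load equally. Plot single-digest minus double-digest fluorescence for each pair, checking that the double digest is almost blank. Read the onset from that curve.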